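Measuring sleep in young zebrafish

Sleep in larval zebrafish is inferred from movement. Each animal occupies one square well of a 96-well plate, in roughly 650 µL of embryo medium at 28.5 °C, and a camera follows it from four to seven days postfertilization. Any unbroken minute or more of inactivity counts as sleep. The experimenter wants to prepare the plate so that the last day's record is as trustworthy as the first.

Keep the plate sealed for the whole recording. Although this seems to risk suffocation, practical experience shows no evident harm at these ages. Open wells lose water, so their salts concentrate until each daily refill abruptly dilutes them and disturbs the fish. Sealed larvae reportedly behave more robustly for longer. That benefit is unquantified, and steady salinity is a likely but untested explanation.

Load on the evening of day 4, filling to about the rim. Dry the rims, apply clear optical adhesive qPCR film from one edge across, and press around every well. Trapped bubbles can confuse tracking, so note those wells and exclude them. A pilot plate will show how many extra larvae you need.

With the film on, set movement thresholds against video in light and darkness. Do not feed, refill or exchange medium. Afterward, inspect the larvae and exclude any further wells with bubbles or leaks.

Controls should remain rhythmic and active through the final day. If they fade, check health, temperature and the seal. Older larvae, longer runs, smaller wells and other films need piloting first.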